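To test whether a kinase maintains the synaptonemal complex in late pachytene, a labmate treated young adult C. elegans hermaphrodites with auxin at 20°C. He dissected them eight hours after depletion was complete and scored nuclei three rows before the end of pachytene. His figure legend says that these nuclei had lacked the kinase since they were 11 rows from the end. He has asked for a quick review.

The legend places the loss too early, because it assumes one row per hour. Nuclei slow from about 1.2 rows per hour in early prophase to 0.79 in mid-pachytene and 0.57 in the last 12 rows. Distance equals local rate multiplied by time, so his nuclei moved 0.57 × 8, or under five rows, and lost the kinase near row 8. Reaching back to row 11 requires 8 ÷ 0.57, or about 14 hours after depletion. The rate is approximate, so he should confirm it by tracking photoconverted nuclei there or bracket the exposure by a few hours.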